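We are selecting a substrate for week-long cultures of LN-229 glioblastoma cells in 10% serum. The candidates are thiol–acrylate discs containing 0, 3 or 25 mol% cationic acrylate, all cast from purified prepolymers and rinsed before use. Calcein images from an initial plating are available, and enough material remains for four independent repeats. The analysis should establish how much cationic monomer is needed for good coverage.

A quick ranking could wrongly declare 25 mol% necessary. Briefly rinsed gels can inhibit colonization, probably through leachables, and high charge conceals the inhibition. The 0 and 3 mol% discs therefore stand to gain most from cleaning after curing.

Each repeat will include discs of all three compositions dialyzed for five days, with daily water changes, then disinfected in 70% ethanol for an hour. Rinse-only and ethanol-only discs will serve as comparators. Everything will receive three sterile PBS washes and an hour in medium at 37°C before simultaneous seeding beside plastic controls.

We will count at four hours and on days 3 and 7, also recording spreading. The main outcome is day 7 live density on each charged gel divided by that on neutral gel. Two-way ANOVA across repeats will test whether processing changes the charge effect. If dialyzed neutral discs catch up, we will report no charge requirement.

Five days is provisional because evidence is limited. We will check that longer dialysis adds no benefit and remeasure swelling and stiffness.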